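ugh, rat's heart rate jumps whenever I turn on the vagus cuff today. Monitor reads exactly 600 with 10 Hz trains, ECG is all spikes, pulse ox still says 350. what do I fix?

Fix the ECG pickup, because the monitor is counting your stimulus artifacts. Ten pulses per second is exactly 600 per minute, and the pulse ox's 350 is the believable rate. To confirm, run a train at 8 Hz, which should read 480.

1. Check that the stimulator output is isolated and that neither cuff lead touches ground. If this is new today, look for a changed cable or a flat isolator battery.
2. Wick away fluid around the cuff, make sure it is closed, and inspect the leads for nicks. A piece of Parafilm underneath limits current spread.
3. Reseat the ECG electrodes, including the reference, since one poor contact greatly increases pickup. Move them away from the neck and try another lead configuration.
4. Twist the stimulation leads together and route them away from the ECG cables.
5. Use biphasic pulses if your protocol allows, and lower the ECG gain if the amplifier saturates.

If spikes remain, record the raw ECG with the stimulus trigger and blank 2 to 5 ms around each pulse before filtering. For today, you can take heart rate from the pulse ox waveform or an arterial line.

Use beat-to-beat intervals, because the displayed pulse ox number is averaged and can hide a brief vagal slowing. Don't deepen anesthesia on the strength of that 600.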